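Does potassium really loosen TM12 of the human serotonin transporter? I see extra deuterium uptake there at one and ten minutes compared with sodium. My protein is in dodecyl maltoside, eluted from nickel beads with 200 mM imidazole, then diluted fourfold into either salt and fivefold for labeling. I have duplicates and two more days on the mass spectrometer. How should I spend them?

Most people would add replicates, but those would reproduce any imidazole bias. Imidazole can boost TM12 exchange in potassium without appreciably affecting it in sodium, so identical carryover can survive subtraction.

Beforehand, dialyze into each salt with detergent and lipids unchanged, and verify binding. Then run four conditions: each ion alone, and each with pH-matched imidazole at 50 mM for equilibration and 10 mM for labeling. Compare the two potassium-minus-sodium differences against replicate error. Credit the ion swap only with what remains without imidazole, which may include part of TM12.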